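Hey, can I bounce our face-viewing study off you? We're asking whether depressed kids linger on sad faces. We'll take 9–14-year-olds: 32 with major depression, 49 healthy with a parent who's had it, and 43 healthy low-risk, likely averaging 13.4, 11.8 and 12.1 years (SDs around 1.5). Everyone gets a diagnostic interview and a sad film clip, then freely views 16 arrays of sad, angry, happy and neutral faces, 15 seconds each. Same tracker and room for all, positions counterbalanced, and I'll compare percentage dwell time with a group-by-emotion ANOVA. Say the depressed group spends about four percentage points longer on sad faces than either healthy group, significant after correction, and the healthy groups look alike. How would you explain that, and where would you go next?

I'd read that as a modest attentional bias towards sad faces that accompanies current depression. Since the high-risk children look like the low-risk ones even after a sad film, it fits a feature of the illness better than a pre-existing marker of familial risk, though one visit can't establish which came first.

The age gap made me pause, since your depressed group is 1.3 to 1.6 years older. But for age alone to produce four points, sad-face dwell would have to rise roughly 2.5 to 3 points a year. That's about 12 to 15 points between ages nine and fourteen, from a baseline somewhere near a quarter of face-viewing time. It would be an implausibly large shift towards one emotion in healthy children. General improvements in attention apply to all four faces and largely drop out of percentages. Your ages overlap well enough to include age as a covariate, and I'd expect the difference to remain.

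Next, I'd split the effect, which is about 0.6 seconds per array if they look throughout, into first fixations and visit durations. Similar initial orienting with longer visits would point to difficulty disengaging. I'd also see whether dwell tracks symptom severity. Then I'd retest the depressed children in remission and follow the high-risk group over time. A bias that fades with recovery would suggest a state marker, while one that emerges before a first episode could help predict onset.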